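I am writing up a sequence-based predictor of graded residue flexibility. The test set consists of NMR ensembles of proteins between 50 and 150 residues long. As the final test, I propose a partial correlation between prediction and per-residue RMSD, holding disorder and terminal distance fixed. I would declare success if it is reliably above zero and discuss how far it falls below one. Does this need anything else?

Change both ends of your scale. Zero is too easy to beat, because coil varies more than regular structure within ordered regions far from the termini. A program that only found loops could pass your test. One is unrealistic, because even simulations given the structure typically manage a Spearman correlation near 0.7.

For the lower reference, turn PSIPRED calls into the ranking coil > strand > helix. For the upper one, run CABSflex on a single model from each ensemble. Score these, your method, a disorder predictor and DynaMine (as 1−S²) against RMSD averaged over sliding ten-residue superpositions. Use Spearman correlation separately in each protein, with mean ranks for ties.

Your deciding quantity is d = ρ(your method) − ρ(lower reference). Publish the median correlations, median d and the Wilcoxon signed-rank p-value, and declare success only for a significant advantage. Keep the partial correlation as a supplement, with secondary structure added to its controls.

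Word any success as better ranking of local ensemble variability. Sparse restraints also widen ensembles, so amplitudes and timescales need evidence such as relaxation measurements.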